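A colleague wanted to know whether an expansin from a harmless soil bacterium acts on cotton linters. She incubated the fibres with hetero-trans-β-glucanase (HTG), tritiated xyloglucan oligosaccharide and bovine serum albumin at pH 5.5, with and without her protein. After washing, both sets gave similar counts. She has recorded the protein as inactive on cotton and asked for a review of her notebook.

Most people would start at HTG's optimum, as she did, but pH 5.5 can hide an active expansin. EXLX1 scarcely stimulates HTG there, while stimulating strongly at 4.5 and moderately at 6–6.8. Her protein may differ, since only that pairing is characterised. She should test all four values, subtract inactive-HTG blanks, and choose the pH with the largest reproducible ratio of counts with expansin to counts without, provided both clearly exceed background. The albumin should stay, because genuine stimulation survives an excess of it, whereas nonspecific protein effects should be masked.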